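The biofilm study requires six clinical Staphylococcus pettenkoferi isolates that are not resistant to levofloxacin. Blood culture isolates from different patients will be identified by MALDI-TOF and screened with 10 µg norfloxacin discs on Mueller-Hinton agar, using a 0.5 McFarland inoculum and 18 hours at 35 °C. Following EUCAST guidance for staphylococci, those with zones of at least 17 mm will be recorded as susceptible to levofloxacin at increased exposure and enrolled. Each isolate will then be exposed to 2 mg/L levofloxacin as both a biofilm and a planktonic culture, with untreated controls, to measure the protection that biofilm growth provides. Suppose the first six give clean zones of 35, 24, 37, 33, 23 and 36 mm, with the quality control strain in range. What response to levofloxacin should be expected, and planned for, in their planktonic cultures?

All six zones clear 17 mm, and clean edges with a control strain in range give me little reason to suspect the discs or medium. MALDI-TOF makes mistaken identity unlikely. Yet the readings form two groups, with four at 33 to 37 mm and two at 23 and 24 mm. A gap of nine millimetres is well beyond ordinary reading error. Six isolates cannot define a species distribution, but this looks like four wild types and two with an acquired change.

Could that change matter for levofloxacin while still passing the screen? The norfloxacin cutoff is shared across staphylococci and rests mainly on commoner species. If S. pettenkoferi normally gives about 35 mm, an isolate can lose considerable susceptibility and still pass. The screen also relies on resistance to the two drugs rising together. In S. aureus, the first mutation usually affects topoisomerase IV, which norfloxacin detects well. In a less familiar species, a gyrase mutation might come first and affect levofloxacin more. Efflux could instead shrink the norfloxacin zones with little effect on levofloxacin, and these readings cannot distinguish the two explanations.

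The planned 2 mg/L is only one doubling above the resistance breakpoint of 1 mg/L. It should be several times the minimum inhibitory concentration of a wild type, but an isolate needing 2 or 4 mg/L would be barely inhibited or would grow. Its planktonic and biofilm cultures would then both survive, and I would wrongly infer that biofilm offers it little protection. Untreated controls would show the poor response without repairing the comparison, and a third of my isolates would have violated the entry criterion.

I expect strong inhibition of the four with large zones, and I would plan for the other two to grow or respond weakly. I am confident about the four, while resistance in the two is a serious suspicion. I will measure levofloxacin inhibitory concentrations by broth microdilution for all six before enrolment, and keep collecting isolates to replace any above 1 mg/L.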